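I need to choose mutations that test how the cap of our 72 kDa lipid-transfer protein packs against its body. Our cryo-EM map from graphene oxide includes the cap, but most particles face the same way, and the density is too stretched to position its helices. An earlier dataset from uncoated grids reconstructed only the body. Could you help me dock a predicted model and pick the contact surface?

Body-only maps can arise when most molecules are damaged, probably at the air–water interface, masking intact survivors. Those survivors may supply the views you need for trustworthy docking. Reopen the entire uncoated-grid stack, drop the big capless classes, and repeatedly classify the rest in 2D with more classes, rather than relying on 3D sorting. Keep even rare capped classes with visible helices. Success is not assured, so confirm that they add orientations before merging with the graphene oxide particles. Failing that, trial a 30–35° tilt, which sacrifices signal. Choose mutations once the cap's helices are clearly placed.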